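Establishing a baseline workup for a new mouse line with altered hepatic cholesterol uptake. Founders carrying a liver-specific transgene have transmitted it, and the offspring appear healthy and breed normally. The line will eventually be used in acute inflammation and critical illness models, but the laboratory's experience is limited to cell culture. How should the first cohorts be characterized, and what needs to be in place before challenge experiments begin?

First establish that the transgene does what was intended, then check the systems that acute illness will stress. Keep founder lines separate, ideally studying two to exclude insertion effects. Use about 8 to 10 mice per sex and genotype at 10 to 12 weeks, with nontransgenic littermates on a defined background.

- Confirm copy number and hepatic RNA and protein, and check other tissues, including adrenal and spleen, for leaky expression.
- After a four-hour fast, measure total and free cholesterol, triglycerides and glucose. Add FPLC lipoprotein profiles and labeled lipoprotein uptake to demonstrate function.
- Record growth, blood counts, ALT, AST, bilirubin and urea, with liver lipids, H&E and Oil Red O.
- Examine adrenal lipid stores with Oil Red O and measure corticosterone before and an hour after ACTH. Mouse adrenals depend on HDL cholesterol, so apparently healthy animals can lack stress reserve even without adrenal transgene expression. Take morning baselines within two to three minutes of touching the cage.

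Before any challenge, put the following in place.

- Obtain animal and biosafety approvals covering analgesia, fluids, warming, clinical scoring and humane endpoints, with staff available overnight.
- Arrange training in handling, injection, bleeding and euthanasia through your veterinarian and an experienced laboratory.
- Set a primary outcome, sample size, randomization and blinding, and standardize time of day and housing temperature.
- If HDL or adrenal reserve is low, plan steroid and vehicle arms for every genotype in survival studies, since adrenal insufficiency can mimic an immune effect. Judge rescue against each genotype's own vehicle arm, because steroids can harm controls.

I would begin with a small, sublethal LPS pilot, around 0.5 to 1 mg/kg intraperitoneally from a single lot, starting lower if adrenal reserve is poor. Follow temperature, glucose and clinical score, sampling TNF at about 90 minutes and IL-6 at three to four hours. Compare corticosterone between genotypes too, since it can rise yet still fall short. Cecal slurry is a good next step when you need live infection without surgery, while cecal ligation and puncture better models a persistent focus but needs a practiced surgeon. Cryopreserve sperm as soon as the line is validated.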